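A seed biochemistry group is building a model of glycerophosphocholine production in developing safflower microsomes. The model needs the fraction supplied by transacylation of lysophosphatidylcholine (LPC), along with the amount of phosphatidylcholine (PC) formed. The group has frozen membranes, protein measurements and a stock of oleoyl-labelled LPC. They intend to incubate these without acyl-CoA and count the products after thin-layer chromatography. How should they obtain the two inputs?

Measure the membranes' own LPC first, and add no more than that. Isolate it by thin-layer chromatography and quantify its fatty acid methyl esters by gas chromatography with an internal standard. Expect roughly 14 nmol/mg protein. Call the endogenous amount per tube E and the added amount A.

A generous dose can switch the main product from PC to free fatty acid, so the model would credit too much to hydrolysis. The threshold is unknown and the evidence thin, so compare 0.5, 1, 2 and 5 times E.

Follow the reaction for about 15 minutes at 30 °C. Let H be counts in free fatty acid and T be counts in PC plus diacylglycerol, which probably derives from new PC. Transacylation uses two acyl chains per glycerophosphocholine released, whereas hydrolysis uses one. The required fraction is therefore (T/2)/(T/2 + H).

PC formed is approximately T/(2S) nmol, where S is the stock's counts per nmol multiplied by A/(A + E). Omitting this dilution roughly halves the amount. Both inputs describe isolated membranes and do not establish flux in seeds.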